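A lump of unorganised callus is all that some eggplant anthers give on the standard culture medium. On a dilute, low-sugar medium with a different hormone, the same lines form embryos. I note that the responsible ingredient is unknown.

My other reading concerns pectate lyases, which break down plant cell walls. There the reason is clear: each has its preferred pH, and an unsuitable buffer leaves a good enzyme barely able to soften a leaf. Both look incapable after one badly matched test.

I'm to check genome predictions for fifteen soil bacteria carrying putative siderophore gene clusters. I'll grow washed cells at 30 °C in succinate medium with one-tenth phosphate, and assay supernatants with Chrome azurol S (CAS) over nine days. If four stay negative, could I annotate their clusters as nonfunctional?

Again, varied candidates get a single chance, so failure could reflect the conditions. My negatives would resemble the callus or the unsoftened leaf, with succinate as the unsuitable setting. I could end up writing off working genes.

A negative on one carbon source doesn't establish inability. One highly productive *Rhodococcus* makes next to nothing on succinate, and glucose can similarly mask a *Pseudomonas*. I'll use both in parallel, with glucose at 20 mM, and add 5 mM benzoate cultures. Reduced phosphate can leave little over a third of the yield, so I'll include about 70 mM, diluting supernatant and blank fivefold with water. Remaining negatives get recorded as "not detected in these media".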